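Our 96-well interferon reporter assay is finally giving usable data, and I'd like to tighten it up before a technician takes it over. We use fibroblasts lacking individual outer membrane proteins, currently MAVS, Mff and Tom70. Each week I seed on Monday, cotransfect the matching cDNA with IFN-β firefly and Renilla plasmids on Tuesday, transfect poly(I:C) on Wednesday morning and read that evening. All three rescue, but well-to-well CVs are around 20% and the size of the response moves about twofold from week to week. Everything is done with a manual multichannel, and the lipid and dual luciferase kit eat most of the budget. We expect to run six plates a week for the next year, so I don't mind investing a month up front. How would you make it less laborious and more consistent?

Spend the month making stable lines, which removes Tuesday's transfection, probably your largest source of variation and lipid use.

1. Integrate IFN-β firefly and constitutive Renilla into each knockout and parental line by lentivirus or piggyBac, keeping pools.
2. Split each reporter pool and add the cDNA or empty vector under another marker, so each pair shares its reporter background. Aim for endogenous levels, especially for MAVS, which signals spontaneously in excess. Stable wild-type Mff can become overphosphorylated at its inhibitory AMPK site and fail to rescue, so make an S146A pool alongside it (check your isoform's numbering).
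3. Compare with your current assay, retitrating poly(I:C) because plasmid DNA may have primed the response. Allow two extra weeks for this. If wild-type Mff fails, blot phospho and total Mff against parental and use S146A, or keep Mff transient if you need normal metabolic regulation.
4. Bank about 20 vials per line and thaw monthly, using one lot each of serum and poly(I:C).
5. Seed about 10,000 cells per well, rest plates for 20 minutes at room temperature, and fill edge wells with PBS. Stimulate the next day from one master mix and read at a fixed six to eight hours.
6. Include lipid-only and stimulated parental wells on every plate, report percent of parental, and aim for CVs below 15%.

Once seeding is consistent, replace the dual kit with firefly-only reagent and put the savings towards an electronic multichannel. If a rescue drifts or raises background, make that cDNA doxycycline-inducible. If stable lines fail, transfect in bulk and then replate, so all wells share one transfection.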